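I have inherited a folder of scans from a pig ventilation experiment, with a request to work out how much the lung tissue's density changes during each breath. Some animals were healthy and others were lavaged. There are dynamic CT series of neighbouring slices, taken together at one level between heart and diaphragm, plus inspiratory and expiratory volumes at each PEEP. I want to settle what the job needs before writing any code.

The scanner stays still while the lung moves caudally, so my two frames won't contain quite the same tissue. My instinct says that the bases collapse, airier lung arrives from above, and the fall gets exaggerated. But that reasons from the whole lung, and the movement is only millimetres. Locally, pig lung gets denser towards the hila, at something like 3 HU/mm. What arrives should hide part of the fall, perhaps 5–15 HU.

Other groups don't all see this, so my first job is to measure the slope. I'll take three adjacent, simultaneous slices from the dynamic series. The held breaths won't do, because extra recruitment could alter the gradient. I'll strip out large vessels and bronchi consistently, since a stray fragment can shift a mean. Then I'll regress inspiratory mean density on position and call the slope g, positive for denser lung cranially.

Next I need d, the slice's mean caudal travel. I'll deformably register expiration to inspiration in the volumes and look at whether the anatomy lines up. Each PEEP needs its own value. I'll check ventral-to-dorsal bands too, expecting most travel in the middle third of lavaged lungs and in the middle and dependent thirds of healthy ones.

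Working in inspiration minus expiration, tissue change = observed change − g × d. To test my signs, an input of −50 HU with g = 3 HU/mm and d = 2 mm should return −56 HU.

That formula hasn't been directly validated, so I'll see whether it bridges the fixed-plane and tracked-tissue changes in the volumes. I won't calibrate it against whole-lung density, which mixes in regional and breath-hold effects.

If files are missing, I'll report that animal's fall as fixed-plane and probably conservative. I also won't read physiology into a small inspiratory rise, since movement alone could produce it.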